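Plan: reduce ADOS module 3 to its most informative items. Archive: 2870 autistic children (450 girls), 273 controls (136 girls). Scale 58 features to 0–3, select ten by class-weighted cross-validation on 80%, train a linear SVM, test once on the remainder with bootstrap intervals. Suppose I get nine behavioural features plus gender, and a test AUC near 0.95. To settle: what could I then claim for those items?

My first thought is that gender could be doing work that I would be crediting to behaviour, since about 84% of the cases are boys, against 50% of the controls. Class weighting won't remove that imbalance, and the test set inherits it. But a classifier using gender alone would have a sensitivity of 0.84 and a specificity of 0.50, giving an AUC of about 0.67, far short of 0.95. If I treat gender and behaviour as roughly independent contributions, dropping gender would leave something like 0.93 to 0.94. The shortcut is real, then, but probably adds only a point or two.

I also wonder where the labels came from. If clinicians used ADOS in making these diagnoses, the items are partly predicting a decision that they helped to make. They were also scored during a full assessment, by an examiner who saw everything else. That matters little for finding which items carry the instrument's information, but it could matter considerably for a standalone screen, where the children and the opportunities to observe them would differ.

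Selection stays within the training data, so the test estimate is fair for this archive. Its precision will be limited mainly by having only about 55 controls, which suggests an interval of roughly 0.02 to 0.03 either side.

I could therefore claim that nine items plus gender separate this archive's cases from its controls with an AUC near 0.95, and that behaviour supplies most of that separation. To give the nine items their own figure, I would specify a model without gender before opening the test set, and also report results within boys and within girls. I expect performance to remain high. I would present the items as a compact, informative subset, with their accuracy as a shortened assessment or screen still to be established.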